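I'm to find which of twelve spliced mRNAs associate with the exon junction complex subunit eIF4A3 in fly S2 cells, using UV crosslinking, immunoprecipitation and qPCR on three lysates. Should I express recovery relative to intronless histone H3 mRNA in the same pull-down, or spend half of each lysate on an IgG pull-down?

The first option takes its zero from something merely presumed inert. If a baseline contains some of the effect, comparing against it cancels that much. Malaria researchers meet this when parasites engineered for a transport knockdown are impaired even before depletion, so the protein seems unimportant.

My histone RNA could likewise carry eIF4A3, and I'd dismiss weak targets as unbound. In human cells, eIF4A3 and Casc3 crosslink to intronless mRNAs as a class. Labs get mixed results for individual transcripts, and in flies I have only a suspicion to test.

So I'll choose IgG, at an equal antibody amount, and divide each amplicon's specific percent input by its own IgG value. H3 becomes a test transcript. I'll call it negative only if it sits near IgG and stays put after confirmed eIF4A3 depletion.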